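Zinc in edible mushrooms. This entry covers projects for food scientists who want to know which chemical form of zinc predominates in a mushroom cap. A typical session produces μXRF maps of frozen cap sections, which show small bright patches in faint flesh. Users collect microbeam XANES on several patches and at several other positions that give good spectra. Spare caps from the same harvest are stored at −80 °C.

A quick report would assign the patches' ligand to the whole cap because the other positions look similar. Yet positions that give good spectra may themselves be fairly rich in zinc, while the faint flesh holds most of it in another form.

1. Record bulk XANES on the spare caps, and base whole-cap claims on it, because it includes the dilute zinc. Keep them frozen, since grinding fresh tissue can change the binding.
2. Fit patch and bulk spectra with identical standards and calibration. This comparison shows whether the dominant ligand differs.
3. Rank each position on the thickness-corrected intensity histogram, because "outside a patch" need not mean dilute.
4. Divide the background-subtracted counts in the sampled intensity range by the map total. This estimates how much zinc your positions represent.
5. Try reproducing the bulk spectrum from the microbeam spectra. Failure suggests a missed pool or a preparation artifact.

Without bulk data, report only the measured positions and their loading. Evidence for this bias is limited to leaves of one plant, so let step 5 test it in mushrooms.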